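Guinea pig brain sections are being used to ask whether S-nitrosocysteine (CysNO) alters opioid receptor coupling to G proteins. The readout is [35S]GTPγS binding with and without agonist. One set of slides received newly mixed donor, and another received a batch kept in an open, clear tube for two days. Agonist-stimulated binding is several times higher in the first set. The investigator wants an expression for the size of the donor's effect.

The usual calculation divides the fresh-donor response by the spent-donor response, which silently assumes that spent donor does nothing.

Let R be untreated agonist binding minus untreated basal binding. Fresh donor multiplies R by a factor f. Aging replaces the donor with decomposition products, and that mixture has its own factor, a. The measured ratio is therefore fR/aR, or f/a, which equals f only when a is 1.

CysNO aged in light and air can push a close to zero in rat brain sections. The ratio can then be large even if fresh donor inhibits. That evidence is qualitative, so a must be measured in guinea pig tissue.

Separating the factors requires untreated sections. For each stock and for pH-matched vehicle, calculate:

Percent of control = 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

Repeat across receptors, including adenosine A1. If aged stock suppresses them all, reject it as a control. Finally, test whether f returns to 1 with 1 mM dithiothreitol during labeling, and whether fresh S-nitrosoglutathione acts like fresh CysNO.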